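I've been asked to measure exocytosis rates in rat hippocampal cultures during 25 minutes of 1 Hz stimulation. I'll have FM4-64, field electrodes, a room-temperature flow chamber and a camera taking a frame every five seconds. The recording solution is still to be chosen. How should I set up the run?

I would be trusting a signal to say what has happened to its carrier, although the two can have separate fates. A label that survives elsewhere, or for longer, overstates whatever it stands for. In single-cell secretion assays, antibody drifts onto other cells' capture particles and makes non-secretors look positive, unless a soluble blocker intercepts it.

My version would be dye that stays on fused membrane, or rebinds, and rides back inside. I would count that vesicle as unreleased. If half the dye stayed each time, I'd report about half the true rate.

FM4-64 must therefore get away before retrieval, and perfusion doesn't guarantee that. I'll use about 1 mM Captisol, a β-cyclodextrin scavenger. Unlike the antibody blocker, it must stay for the measurement, flowing with glutamate receptor blockers through baseline and train. Not every lab finds the same effect, so I'll compare runs with and without it. Then I'll try FM2-10, which dissociates about thirty times faster, also in Captisol. If that speeds destaining further, clearance needs more work before I report rates.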